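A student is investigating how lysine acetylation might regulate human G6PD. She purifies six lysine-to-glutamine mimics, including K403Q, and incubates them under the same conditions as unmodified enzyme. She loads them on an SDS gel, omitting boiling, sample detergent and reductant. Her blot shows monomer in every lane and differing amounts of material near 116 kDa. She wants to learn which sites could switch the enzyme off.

Question 1. Most people would begin by looking for mimics that lose dimer. Why would that mislead her?

Answer. Active enzyme already runs as around 70% monomer in this partially native system. K403Q has little or no activity yet keeps more dimer, because disrupted structural NADP+ binding produces a faulty pair that resists separation and migrates slowly. She would overlook exactly this kind of switch.

Question 2. What should she calculate?

Answer. She should quantify the three dimer-region bands individually, along with monomer, and divide each background-subtracted signal by the total of the four. With three or more independent runs, she can compare fractions with wild type by one-way ANOVA and Dunnett's test. A gain in the slowest dimer with a drop in monomer identifies a candidate inhibitory site.

Question 3. What would you check before believing her result?

Answer. Laboratories disagree on this pattern, so confirm it locally with K403Q. Then check that denaturation erases the shift, run candidates on size exclusion, and assay every mimic's activity, since impaired proteins can look normal.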